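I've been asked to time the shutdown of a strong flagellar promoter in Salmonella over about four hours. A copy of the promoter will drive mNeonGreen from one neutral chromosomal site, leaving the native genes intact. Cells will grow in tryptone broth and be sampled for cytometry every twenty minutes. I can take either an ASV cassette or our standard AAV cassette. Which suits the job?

Most people would worry about disrupting a flagellar gene, but the neutral insertion leaves those genes untouched.

What gives me pause is using a standard established on different material, since its built-in quantities come along unnoticed. In digital PCR, replication speeds borrowed from other bacteria can make one insert near a slow grower's origin seem duplicated, probably because more chromosomes are partly copied than expected.

My hidden quantity is protein supply. AAV became standard on plasmids, so I'd overestimate what survives from one copy. It can leave nothing visible, probably through degradation before maturation, and I'd miss the shutdown entirely.

I'll take ASV. Its "slow" label undersells it on mNeonGreen, an unusually tag-sensitive protein that can halve in about an hour with it. Experience differs among labs, so I'll first compare it with nonfluorescent cells and an untagged insertion at the same site. Then I'll arrest translation, sample every ten minutes for three hours, and repeat that in each growth phase my experiment covers.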